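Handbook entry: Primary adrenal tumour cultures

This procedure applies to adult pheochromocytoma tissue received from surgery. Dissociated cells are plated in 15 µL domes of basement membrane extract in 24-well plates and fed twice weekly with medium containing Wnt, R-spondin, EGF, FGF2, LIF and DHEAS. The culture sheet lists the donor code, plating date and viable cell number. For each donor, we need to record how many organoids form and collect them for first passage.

1. Tile the entire well at 4×, including the dome's depth, at plating and weekly. Organoids can emerge outside the matrix from about day 14, so dome images may make a productive well look empty. Evidence is limited, so mark the original outline and confirm where yours grow.
2. Locate attached and loose organoids before feeding. Pipette gently from a clear spot and inspect the removed medium, because it may carry organoids.
3. Tally outside organoids, inside organoid-like structures and dense clusters separately. Cells inside can form a web that contracts around week four and mimics a giant organoid.
4. Report organoids per viable cell plated, by location and day. Use one size threshold and exclude dense clusters and plated aggregates, which would distort the yield.
5. Keep slow cultures beyond six weeks, since first passage can take about nine.
6. Save the medium and rinse the surrounding floor before dissolving the dome, or organoids may be discarded. Label dense clusters separately, because their role is unknown.
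7. Rescan the emptied well and compare recovery with the last count to detect losses.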